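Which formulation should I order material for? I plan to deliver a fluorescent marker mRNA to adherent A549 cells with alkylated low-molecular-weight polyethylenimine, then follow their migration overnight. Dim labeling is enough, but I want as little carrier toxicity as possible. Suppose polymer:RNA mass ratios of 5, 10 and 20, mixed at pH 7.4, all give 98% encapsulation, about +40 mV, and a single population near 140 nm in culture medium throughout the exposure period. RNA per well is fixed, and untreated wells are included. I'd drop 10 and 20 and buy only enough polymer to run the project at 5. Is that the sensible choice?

With RNA per well fixed, ratios of 10 and 20 put two and four times as much polymer on the cells. Since encapsulation is already 98% at 5, the extra is probably mostly free or loosely associated, and a cationic polymer with alkyl chains tends to disturb membranes. That favors 5, unless something makes the lowest ratio behave badly.

One possibility is that it sits near charge neutrality and forms aggregates that settle onto the monolayer, giving a high local dose. Your +40 mV and single 140 nm population, holding in culture medium throughout exposure, argue firmly against that. Another is that particles assembled in acid lose charge and rearrange on reaching the medium, but you are mixing at pH 7.4.

The more credible cost is expression. Free polyethylenimine can help uptake and endosomal escape, so matching size and encapsulation doesn't guarantee matching brightness. Still, a mass ratio of 5 should leave a substantial excess of amines over phosphates even after allowing for the alkyl groups. A549 cells are reasonably easy to transfect, mRNA needs no nuclear entry, and you only need a dim signal. Common fluorescent proteins are also stable enough to last through overnight tracking.

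Some effect on motility remains possible at any ratio, but I see no reason for it to be worse with less polymer, and your untreated wells give you the comparison.

So yes, I would drop 10 and 20 and order for a ratio of 5, with your normal allowance for pipetting losses and repeats. I'm fairly confident it will be the gentlest of the three, and I expect it to be bright enough.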